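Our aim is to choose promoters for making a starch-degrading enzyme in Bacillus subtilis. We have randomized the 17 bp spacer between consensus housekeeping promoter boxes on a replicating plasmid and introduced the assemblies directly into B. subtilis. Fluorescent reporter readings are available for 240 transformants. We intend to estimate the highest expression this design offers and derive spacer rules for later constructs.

Before fitting any rules, we will establish whether the transformants represent the input. Nearly optimal promoters can be largely lost during cloning, so a direct analysis could understate the maximum and mistake protective, weakening motifs for useful ones. The evidence comes from a single E. coli system, so we must measure any loss in Bacillus ourselves.

The primary comparison will use replicate assemblies of our library, a suboptimal-spacer library and a promoterless library containing the randomized region. DNA input and competent cells will be matched. Survival will be estimated as library colonies divided by control colonies.

We will also sequence 48 random clones from each library. Motif frequencies will be compared with the promoterless set and with 1/4^k, the chance of k specified bases at a fixed position.

If yield and composition match the controls, standard sampling statistics will apply. A deficit beyond replicate variation or clear enrichment will lead us to report the maximum as a lower bound and test enriched motifs in otherwise random libraries. An unchanged maximum under weaker translation will not count as reassurance, since transcription itself may be harmful.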